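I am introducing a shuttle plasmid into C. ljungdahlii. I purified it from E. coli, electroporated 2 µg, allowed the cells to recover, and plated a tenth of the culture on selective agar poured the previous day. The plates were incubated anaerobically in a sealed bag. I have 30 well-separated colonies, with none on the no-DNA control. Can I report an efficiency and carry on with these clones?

Yes. Fresh, bagged plates are a concern during conjugation, when lingering liquid probably prevents close contact between E. coli and the recipient. Your DNA entered by electroporation, so no mating had to occur and there is no reason to repeat the work on drier agar.

Divide the colonies by the DNA mass and the fraction plated: 30 ÷ (2 × 0.1) gives 150 transformants per µg. State the recovery time alongside that figure. Restreak several colonies under selection, verify the plasmid by rescue into E. coli and digestion, and proceed.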